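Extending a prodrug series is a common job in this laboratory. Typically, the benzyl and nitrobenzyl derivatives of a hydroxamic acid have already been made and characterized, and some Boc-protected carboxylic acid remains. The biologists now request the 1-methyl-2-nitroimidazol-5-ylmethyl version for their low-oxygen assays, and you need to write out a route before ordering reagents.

A plan copied from the earlier analogues would wrongly assume that the required alkoxyamine is usable. The nitroimidazolylmethyl hydroxylamine is unstable, and immediate use is no proven remedy. Reverse the order of assembly.

1. Prepare the unmasked hydroxamic acid, which bypasses that reagent. Give the protected acid one hour with 1.5 equivalents of carbonyldiimidazole in dry THF, then 18 hours with 2 equivalents of hydroxylamine hydrochloride.

2. Generate its anion with 1.0–1.1 equivalents of sodium hydride in dry DMF (−5 °C, 20 minutes). This mixture can run away, so keep it small and unheated.

3. Introduce 1.0–1.1 equivalents of the chloromethyl nitroimidazole, handling it as a potent alkylator, and leave for 18 hours at room temperature. With other nitrogens protected, about 70–85% O-alkyl product is reasonable. Experience across scaffolds is thin, so try a small portion first.

4. Verify the oxygen linkage by carbon NMR and a negative ferric chloride test, since mass cannot establish it.

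5. Deprotect with trifluoroacetic acid and triisopropylsilane in dichloromethane. Purify by HPLC, as residual free drug obscures hypoxia selectivity.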